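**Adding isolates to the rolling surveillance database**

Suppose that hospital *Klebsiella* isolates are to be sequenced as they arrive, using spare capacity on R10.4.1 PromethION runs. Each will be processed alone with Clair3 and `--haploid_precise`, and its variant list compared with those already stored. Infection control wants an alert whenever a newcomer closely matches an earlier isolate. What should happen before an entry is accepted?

1. **Map at about 100× and archive the alignment.** Variant lists can be incomplete. In *K. pneumoniae* ST323 R10.4.1 data, `--haploid_precise` quietly strips out some real SNPs that Clair3 considers heterozygous, which could trigger false alerts.
2. **Run BCFtools or PACU before storing any position as reference.** This is the main safeguard, because a discarded site and an unchanged site are both absent from the list.
3. **For each new lineage, version or model, rerun a few samples without the option.** The extent of the loss is unsettled. Review depth, mapping quality and strand counts wherever a heterozygous call passes the other caller.
4. **If SNPs are missing, first try recounting all isolates at both callers' pooled sites.** Older entries may share the omission. Accept uniquely mapped variants that dominate both strands at normal depth, and store uncertain bases as N.
5. **Validate mapping and assembly calls against Illumina for each species.** Neither is always more accurate, so check polished assemblies before issuing any borderline alert.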